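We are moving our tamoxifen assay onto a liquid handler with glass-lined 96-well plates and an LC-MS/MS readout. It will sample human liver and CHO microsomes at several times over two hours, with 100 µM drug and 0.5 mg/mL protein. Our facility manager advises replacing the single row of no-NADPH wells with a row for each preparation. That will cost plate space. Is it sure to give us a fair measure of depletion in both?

Yes, it removes the error of subtracting another preparation's background, because each row is then compared with its own material. That follows from the arithmetic, and the design is in use, although nobody has shown its performance alongside a shared control.

With a single row, you would be subtracting unequal losses. In glass without NADPH, around half the tamoxifen goes missing from liver microsomes and much less from CHO microsomes. A CHO reference can generate all the apparent liver turnover, while a liver reference can mask real CHO activity. Automating the assay gives you no reason to expect otherwise.

Program matched wells with and without NADPH for both preparations at every sampling time, and include microsome-free wells. At each time, take 100 × (parent without NADPH − parent with NADPH) / parent added.

The extra row will not stop drug disappearing, so record measured as well as nominal concentrations. Call differences within replicate scatter unresolved. If background or scatter rivals depletion, quantify metabolites against authentic standards, subtract the matching control, check their recovery, and treat the totals as minimums. Give up the plate space and follow your manager's advice.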